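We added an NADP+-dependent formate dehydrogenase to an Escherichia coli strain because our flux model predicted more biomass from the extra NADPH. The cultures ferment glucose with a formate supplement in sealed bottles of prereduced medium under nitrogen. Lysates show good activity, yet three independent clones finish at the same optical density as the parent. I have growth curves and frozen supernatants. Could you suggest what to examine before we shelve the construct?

Start with ordinary flux and energy troubleshooting. In aerated cultures, especially on formate, an NADPH-generating enzyme can raise reactive oxygen species enough to cancel its benefit, which would justify comparing both strains with and without an antioxidant. Findings on that effect are mixed, so check it directly if you ever move to air. Your bottles are prereduced and under nitrogen, leaving no oxygen to accept stray electrons. You can take the flat result at face value.

1. Measure glucose, formate and fermentation products in the supernatants, and draw up carbon and electron balances for both strains.
2. Establish whether the enzyme works inside cells, for example by following deuterium from labeled formate into fatty acids. Formate disappearance alone is ambiguous because E. coli also makes and consumes it natively.
3. Rerun the model with your measured uptake and secretion rates. Fermentation yields little ATP, so energy may be setting the ceiling.

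If the enzyme carries little flux, work on that. If it carries plenty and ATP limits biomass, shelving it is reasonable.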